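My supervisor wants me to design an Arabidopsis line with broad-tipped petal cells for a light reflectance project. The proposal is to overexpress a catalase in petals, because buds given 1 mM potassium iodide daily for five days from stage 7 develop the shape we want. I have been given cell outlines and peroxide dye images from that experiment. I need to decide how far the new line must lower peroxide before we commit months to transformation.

This design assumes that peroxide loss is enough to reproduce the iodide shape, and my files cannot establish that. Mature petals repeatedly exposed to iodide stain more strongly for superoxide, possibly because peroxide ordinarily holds it in check. The shape might need that increase, the peroxide decrease or the combination. I also cannot assume catalase would shift the balance the same way.

Findings elsewhere are inconsistent, so my first job is to see what iodide does in our plants.

1. I will rerun the schedule with mock, iodide and the superoxide scavenger n-propyl gallate at 5 mM.
2. I will wait for stage 14, where both signals normally peak, and separate sibling petals into two dishes of 50 mM phosphate buffer, pH 7.4.
3. One dish will contain 40 µM dihydroethidium (DHE) for superoxide. After 30 minutes, I will excite at 514 nm and capture 520–600 nm.
4. The other will contain 10 µM CM-H2DCFDA for peroxide. After 30 minutes and three washes, I will excite at 488 nm and capture 500–570 nm.
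5. I will pick the DHE gain on iodide samples so they stay in range, and the peroxide gain on mock. Once the other groups look usable, those settings stay fixed.
6. I will measure halfway along the adaxial blade, remove background and calculate treated over mock for each stain.

I anticipate that iodide will give a DHE ratio greater than one and a peroxide ratio less than one. Gallate should weaken DHE. These are relative readings from imperfect dyes, and a rise would not prove that superoxide shapes the cells.

If the pattern holds, I will try an untested follow-up, adding just enough gallate to iodide to restore mock DHE brightness. Too much would mislead me, because gallate alone broadens tips. Persistent broadening would strengthen the catalase proposal. Until then, I cannot justify a peroxide target.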